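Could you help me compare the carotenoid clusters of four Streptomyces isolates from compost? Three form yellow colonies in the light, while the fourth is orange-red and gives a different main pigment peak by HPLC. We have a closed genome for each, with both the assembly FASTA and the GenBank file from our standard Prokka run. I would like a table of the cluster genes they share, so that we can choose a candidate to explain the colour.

Your GenBank files were built by predicting RNAs first and then discarding coding sequences that overlapped them, which is Prokka's default. Even a doubtful tRNA on the opposite strand can erase a pigment enzyme from the annotation. antiSMASH would inherit that loss, since it skips gene finding on annotated records, and you could end up chasing a false candidate.

Start from each isolate's unannotated FASTA instead:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir isolate1_out isolate1.fasta`

Prodigal then calls genes without the overlap filter. Build your table by matching those proteins by similarity and gene order.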